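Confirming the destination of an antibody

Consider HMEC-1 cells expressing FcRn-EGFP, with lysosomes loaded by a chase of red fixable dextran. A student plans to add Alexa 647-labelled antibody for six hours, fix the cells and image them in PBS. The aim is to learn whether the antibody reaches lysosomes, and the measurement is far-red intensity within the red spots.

Fixation alone can mislead when the readout is the receptor's GFP, which can be undetectable in dextran-marked lysosomes although visible in LAMP-1 compartments of permeabilized cells. Here, however, the measured signal comes from Alexa 647 on the antibody, and this dye withstands both acid and lysosomal proteases.

The ordinary procedure is therefore sufficient. Fix, wash and image the red and far-red channels, using cells given no antibody to establish background. Outline the dextran spots, and report far-red signal above background within them as delivery of antibody to lysosomes.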